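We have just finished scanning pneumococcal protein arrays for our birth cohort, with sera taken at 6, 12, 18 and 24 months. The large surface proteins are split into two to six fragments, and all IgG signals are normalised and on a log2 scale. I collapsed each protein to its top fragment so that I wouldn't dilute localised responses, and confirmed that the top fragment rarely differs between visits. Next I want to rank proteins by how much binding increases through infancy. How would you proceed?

Revisit the collapsing step before you rank anything. An immunodominant fragment could be at its plateau, or the assay's limit, by six months. Its protein would rank as unchanging even while antibodies to other regions accumulated, and it would pass your check perfectly.

Go back to the fragment values. For every infant and protein, calculate Pearson correlations between fragment pairs over the four visits. Four points give noisy estimates, so average across pairs and infants. Flag strongly bound proteins whose averages are no better than those of unreactive proteins, plot their fragments by age, and check the raw spots for saturation.

If steady, bright fragments are covering up change, rank on the mean log2 signal of all each protein's fragments. Leave the bright one in and use the same fragments at every visit. Compare this with your original ranking, and present the dominant region separately from the rest wherever the mean remains nearly flat.

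The evidence for this problem is limited, and many of your proteins may have parallel fragments, for which either score will do.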